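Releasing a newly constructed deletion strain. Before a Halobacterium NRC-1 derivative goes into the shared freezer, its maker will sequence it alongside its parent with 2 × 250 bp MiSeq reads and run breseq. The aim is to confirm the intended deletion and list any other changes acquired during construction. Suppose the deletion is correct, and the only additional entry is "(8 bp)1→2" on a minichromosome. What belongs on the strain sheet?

Most people would write down "eight-base duplication" and release the strain, since no mobile element is named. In NRC-1, however, such a call can represent a complete insertion sequence of a kilobase or more. This happens on both the main chromosome and a minichromosome. Many elements duplicate a short target when they insert, and the notation can show that duplication alone.

1. Remove calls shared with the resequenced parent. Those changes predate the construction.
2. Mark each remaining 1→2 duplication of roughly 8–11 bp as a probable insertion. This is the most important step, because an entry accepted as a small indel gets no further attention. The label is provisional because replication slippage also produces true duplications.
3. Design a primer on each side of the site, 19–22 bases long with 40–60% GC. Flanking primers work without your knowing which element is present.
4. Reject primers with dimers, substantial secondary structure, single-base runs over 3, or more than 13 bp of off-target identity by BLAST. A stray product would confuse the size comparison.
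5. Set up 50 μl PCRs with AmpliTaq Gold 360 Master Mix and GC enhancer, as the package insert directs. The enhancer helps with this GC-rich template.
6. Run 10 μl on a 1% agarose gel and compare the band with the length predicted from the reference. An element causes an obvious increase, while eight bases barely move the band.
7. Purify the remainder and send it for Sanger sequencing. This identifies the element and its flanking repeat, or shows two adjacent copies. Together with the gel, it gives the size and identity of an insert of about a kilobase, although one of several kilobases may be only partly resolved.

Write "probable insertion sequence, PCR pending" on this strain's sheet, and replace that line with the sequenced structure before releasing the stock.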